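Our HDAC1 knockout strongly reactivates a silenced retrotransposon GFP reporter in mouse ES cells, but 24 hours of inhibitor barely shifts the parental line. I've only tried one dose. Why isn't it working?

Most likely, 24 hours is too short to mimic a knockout.

1. Silencing may take several divisions to decay. Treat for three to five days, refreshing the drug daily, and measure GFP RNA too.
2. The dose or compound may be wrong. Try entinostat at 0.25, 0.5, 1 and 2 micromolar, watching for death and differentiation.
3. Reactivation may require losing the protein, which also supports repressor complexes, or reflect a clonal change.

Start by blotting for acetylated H3 after six hours. No increase points to the drug or dose, while a clear increase justifies the longer course. If GFP still stays off, rescue the knockout with wild-type or catalytically dead HDAC1. Resilencing by both suggests a structural role.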